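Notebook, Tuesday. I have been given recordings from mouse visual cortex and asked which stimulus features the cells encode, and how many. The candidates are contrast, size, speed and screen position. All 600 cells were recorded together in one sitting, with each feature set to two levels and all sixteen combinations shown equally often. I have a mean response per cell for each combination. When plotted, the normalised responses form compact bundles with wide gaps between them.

I should take the subset with the highest adjusted mutual information and report its size as the count. That peak tends to undercount when correlated variables have neighbouring clusters, or when pooling sessions smears them together. Here the balanced design makes the features uncorrelated, and a single sitting leaves no variation between sessions. The compact bundles agree with that.

I will centre, normalise and mirror the responses, run spherical k-means across cluster counts, and score each partition against nearest-feature assignments for every subset. After the usual jackknife for stability, I will report the winner.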